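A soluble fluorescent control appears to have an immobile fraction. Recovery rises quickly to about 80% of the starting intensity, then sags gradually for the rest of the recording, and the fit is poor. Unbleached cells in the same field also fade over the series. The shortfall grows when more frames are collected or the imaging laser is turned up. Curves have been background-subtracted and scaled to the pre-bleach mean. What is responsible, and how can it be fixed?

The imaging laser is bleaching the sample during acquisition, which mimics an immobile fraction. A true immobile pool would give a steady plateau.

- For existing data, divide each background-subtracted curve by the trace from unbleached cells in the same field, with both scaled to their pre-bleach means, then refit.
- If the whole bleached cell or nucleus is in view, use its intensity as the reference instead. This also corrects for fluorescence destroyed by the bleach pulse, which can otherwise leave a flat shortfall.
- For new recordings, lower the laser power, open the pinhole and take fewer late frames, keeping early sampling fast. Aim for under 5 to 10% fading in a run without the bleach pulse.

With the whole-compartment correction, the control should level off near 100%.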